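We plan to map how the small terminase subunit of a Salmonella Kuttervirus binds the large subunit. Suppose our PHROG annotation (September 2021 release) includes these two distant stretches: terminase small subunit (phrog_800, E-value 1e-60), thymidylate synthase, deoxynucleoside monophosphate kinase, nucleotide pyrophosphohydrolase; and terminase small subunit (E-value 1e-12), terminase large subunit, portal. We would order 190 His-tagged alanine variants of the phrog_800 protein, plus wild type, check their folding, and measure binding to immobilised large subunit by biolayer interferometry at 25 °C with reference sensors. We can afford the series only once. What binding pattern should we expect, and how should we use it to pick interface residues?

We would normally expect an alanine scan to give mostly neutral substitutions and a few well-folded variants that bind much more weakly. That presupposes that the wild type binds, and here we have two candidates for a job that normally takes one protein, so we first need to decide which is the partner.

The E-values seem to favour phrog_800, but they measure how well each sequence matches a family. They do not test the family's functional label, which may have been inherited from a few wrongly annotated members. Small terminase subunits are also short and divergent, so 1e-12 is a perfectly respectable match.

Gene order gives us independent evidence. The weaker hit sits in the classic packaging arrangement of small subunit, large subunit and portal. The phrog_800 gene sits far away among thymidylate synthase, a nucleotide kinase and a pyrophosphohydrolase. As we recall, Kutterviruses carry hypermodified thymidine derivatives, and this looks like the cluster that supplies the precursors. We could imagine a displaced small subunit, but that is hard to sustain when the usual position is already occupied by a credible one. More likely, phrog_800 is mislabelled and acts in nucleotide metabolism or DNA modification, though its exact function is a guess.

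We should therefore expect no specific binding from its wild type or its variants. Folding checks would not warn us, since the wrong protein can fold perfectly well, and reference sensors would not remove weak sticking to the large subunit itself. Differences in that sticking could even pass for hot spots.

The risk of scanning the wrong protein is high enough that we should not order this series or pick residues from it. We should redesign it around the gene beside the large subunit, first testing both wild types for specific, saturable binding, since even true terminase pairs can associate weakly. If the neighbouring protein binds, we order its variants and take as interface candidates those that lose affinity while keeping their fold and oligomeric state.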